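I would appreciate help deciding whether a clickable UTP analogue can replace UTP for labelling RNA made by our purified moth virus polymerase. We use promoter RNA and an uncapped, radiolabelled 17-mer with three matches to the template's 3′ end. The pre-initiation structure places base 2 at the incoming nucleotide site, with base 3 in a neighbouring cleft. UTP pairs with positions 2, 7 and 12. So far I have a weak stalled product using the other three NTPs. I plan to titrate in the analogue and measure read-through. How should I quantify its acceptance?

Establish that your primer works with ordinary UTP before judging the analogue. Its third match reaches past the incoming nucleotide (+1) site to a base the protein holds elsewhere. Such a primer may work weakly until a nucleotide matching the +1 base is supplied, then fail, probably through competition. Both UTP and your analogue match that base. You could see an empty lane and reject a perfectly usable label.

1. Make a 16-mer by dropping the final base, so that it ends opposite base 2. Its position in the active site matters more here than the pairing you lose.

2. Compare the two primers without UTP and then with it, which completes your mix. Proceed with one whose stalled band becomes longer RNA. Disappearance without longer products calls for the shorter overlap. This behaviour has only limited, qualitative support, and its mechanism is inferred, so let these lanes decide.

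3. Using a radioactive NTP other than UTP, run one reaction without primer and one with a dinucleotide complementary to the first two template bases. The dinucleotide tests whether the enzyme is active. The unprimed reaction may yield nothing even though UTP binds, so it cannot rule out competition.

4. Assign bands using length = primer length + last position copied − overlap. Your stall should be 16 + 6 − 2 = 20 nucleotides. Misincorporation can give bands around 22, so do not count those automatically as analogue incorporation. If the template links both promoter ends, allow for two long products about ten nucleotides apart, possibly from stopping before or passing through the bound 5′ hook.

5. Titrate UTP and analogue separately with the validated primer. Divide signal beyond the stall by all extended signal, subtract the value obtained with neither nucleotide, and compare at matched concentrations and times. Report full-length and total product too, since a falling total may indicate an initiation problem that the read-through fraction hides.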